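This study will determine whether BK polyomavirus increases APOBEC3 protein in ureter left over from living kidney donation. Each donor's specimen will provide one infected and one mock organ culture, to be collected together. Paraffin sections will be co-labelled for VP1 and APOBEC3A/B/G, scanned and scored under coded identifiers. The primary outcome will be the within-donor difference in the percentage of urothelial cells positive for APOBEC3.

Pairs will be fixed at approximately day 21, because APOBEC3 accompanies late cytopathic change and may be almost undetectable at day 14 despite extensive viral staining. Since this timing is provisional, we will confirm inclusions and apical extrusion at multiple levels. VP1-positive cells, adjacent negative cells and distant cells will each be compared with mock, with most signal expected in the adjacent group. Infected specimens lacking both extrusion and APOBEC3 will be classed as probably premature, prompting later harvests if mocks remain healthy. A negative conclusion will require late foci and a successful positive control.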